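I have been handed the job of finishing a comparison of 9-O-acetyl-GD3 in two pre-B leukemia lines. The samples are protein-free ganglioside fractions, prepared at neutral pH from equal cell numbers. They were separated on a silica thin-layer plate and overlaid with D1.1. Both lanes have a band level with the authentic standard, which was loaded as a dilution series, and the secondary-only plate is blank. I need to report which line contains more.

My first question is what else D1.1 could be binding. With whole cells or detergent lysates, I would have to consider glycoproteins. Antibodies of this kind detect many proteins in pre-B leukemia lysates, among them a band around 100 kDa attributed to sialylated nucleolin and another around 75 kDa. Protein-bound 9-O-acetyl sialic acid can even withstand SDS-PAGE and transfer. That is why I could not equate brighter cells with more ganglioside.

These fractions contain no protein, however, and the signal migrates with the authentic lipid. That source of confusion is absent, so I have no reason to add nucleolin blots or lectin enrichment. The neutral preparation also avoided the alkali that would strip the acetyl group.

I will read the plate in the usual way. I will subtract local background, integrate each band and check that both samples fall within the linear range of the standards. Then I will convert intensity to amount, divide by the cell equivalents loaded and report the line with the higher value as containing more 9-O-acetyl-GD3.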